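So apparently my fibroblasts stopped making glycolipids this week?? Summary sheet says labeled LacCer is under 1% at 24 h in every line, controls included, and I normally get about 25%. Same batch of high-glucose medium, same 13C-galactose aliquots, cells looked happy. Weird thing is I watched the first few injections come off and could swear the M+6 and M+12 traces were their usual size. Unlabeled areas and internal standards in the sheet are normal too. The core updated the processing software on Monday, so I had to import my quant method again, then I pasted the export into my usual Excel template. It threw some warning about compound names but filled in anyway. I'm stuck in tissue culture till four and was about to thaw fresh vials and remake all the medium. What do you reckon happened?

My money is on the spreadsheet, so don't thaw or remake anything. The update probably changed the compound names or export order, and your template is now pulling the wrong rows or turning failed lookups into zeros. That fits the warning and the normal traces you saw.

When you're out at four, check in this order:

1. Open one control's raw file, integrate LacCer M+0, M+6 and M+12, and calculate the labeled fraction by hand. About 25% clears the cells and medium.
2. Compare those areas with the untouched export. If they match, the fault is in Excel. Look for renamed compounds or shifted columns, and make the lookups exact matches that show an error when they fail.
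3. If the export is wrong too, check the reimported method's heavy masses, retention windows and integration thresholds, then reprocess. Running an old, good batch through it will confirm the fix.

Only if the raw heavy peaks really are missing would I reinject an old labeled extract. If that looks normal, move on to whether the galactose went into this batch of medium.

Meanwhile, keep the extracts and original export, and message the core if you get a gloves-off minute, as they could check that first file before you're out. You very likely won't need to repeat anything.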